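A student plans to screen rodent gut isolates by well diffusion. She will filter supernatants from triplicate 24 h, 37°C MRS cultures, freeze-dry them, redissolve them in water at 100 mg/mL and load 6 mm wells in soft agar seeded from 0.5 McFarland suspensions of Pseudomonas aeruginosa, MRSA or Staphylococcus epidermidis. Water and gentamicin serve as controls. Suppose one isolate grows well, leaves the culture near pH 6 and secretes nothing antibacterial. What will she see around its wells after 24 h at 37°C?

She will see no zone of inhibition. All three lawns should grow up to the edge of that isolate's 6 mm wells, as they do around water, while gentamicin gives clear zones on the strains susceptible to it.

The wells still contain concentrated medium, so it is reasonable to ask whether MRS ingredients could inhibit growth unaided. MRS has roughly 50 to 55 mg of solids per mL, which makes a 100 mg/mL preparation only about double strength. Its most plausible inhibitor is acetate, at roughly 120 to 150 mM in the well. Acetate acts mainly as the undissociated acid, which crosses bacterial membranes. With a pKa of 4.76, only about 5% is in that form at pH 6, and the share drops below 1% as it enters near-neutral agar. Diffusion from such a small well also dilutes it severalfold within a few millimetres. Citrate at roughly 0.4%, Tween 80 at roughly 0.2% and the small amounts of metal salts are diluted in the same way and are too weak to clear these hardy organisms. The modest osmotic excess soon dissipates as well.

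When spent MRS does give nonspecific zones, the usual cause is fermentation to around pH 4, which supplies lactic acid and converts most of the acetate to its active form. This isolate has left no such acid load. She should record no inhibition, or 6 mm if her convention includes the well diameter.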